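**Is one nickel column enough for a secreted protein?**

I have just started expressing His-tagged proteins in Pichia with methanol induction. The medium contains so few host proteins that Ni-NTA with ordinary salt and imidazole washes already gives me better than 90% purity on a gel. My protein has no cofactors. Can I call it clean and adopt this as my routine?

**Best answer:** Look at its color and spectrum first. Your gel cannot report the yellow Pichia pigment, which grips proteins despite those washes and absorbs broadly around 400 nm. If it is absent, carry on. Otherwise, while your protein is still on the resin, give it 20 column volumes of 1% LDAO (lauryldimethylamine N-oxide) in buffer, and rinse with 30 detergent-free volumes before eluting. The particular detergent matters, as Triton X-100 won't shift it. Nanobodies lose the color without obvious loss of material. Other families are untested, so check activity and recovery against an untreated aliquot.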